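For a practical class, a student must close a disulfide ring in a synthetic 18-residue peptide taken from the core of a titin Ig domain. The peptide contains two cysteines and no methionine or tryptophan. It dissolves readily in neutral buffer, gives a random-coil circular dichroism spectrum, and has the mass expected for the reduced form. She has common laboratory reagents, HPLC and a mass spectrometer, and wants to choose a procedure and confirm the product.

Question 1. Most people would begin with dilute hydrogen peroxide. Is that suitable here?

Yes. The peptide is soluble and unstructured, so both thiols are accessible. She should dilute it to about 0.1 mM in neutral buffer to favor ring closure over dimerization, add a small excess of peroxide, and follow the reaction by HPLC until the starting peak disappears.

Question 2. When would the same cysteines require something more?

Inside the complete, folded domain, they could stay largely reduced through days of exposure, probably because the surrounding protein excludes the oxidant. That case calls for 1 mM CuCl₂ alongside 0.3% peroxide overnight. The random-coil spectrum shows that her peptide has no such shelter, so she can proceed without copper.

Question 3. How should she finish and verify the preparation?

She should purify the product promptly by HPLC and look for a monomer 2 Da lighter than the untreated peptide. Gains in multiples of 16 Da signal overoxidation. She should avoid any TCEP treatment, because it would reopen the exposed ring.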